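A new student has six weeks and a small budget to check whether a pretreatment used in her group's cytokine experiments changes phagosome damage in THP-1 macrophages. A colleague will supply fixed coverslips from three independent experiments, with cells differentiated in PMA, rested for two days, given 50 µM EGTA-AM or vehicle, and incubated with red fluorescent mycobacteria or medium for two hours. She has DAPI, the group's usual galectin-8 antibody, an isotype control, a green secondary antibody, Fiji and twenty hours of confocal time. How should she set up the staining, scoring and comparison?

Calcium chelation could change how many bacteria the macrophages take up, so a count of galectin-8 spots per cell risks confusing uptake with damage. The usual score, the fraction of internalised bacteria that recruit galectin-8, largely removes that problem. Surface-bound bacteria could dilute this fraction, but confocal stacks and the diffuse cytoplasmic galectin signal should place most of them adequately.

EGTA-AM is unlikely to disable the marker itself, because galectins bind exposed glycans without calcium. It might injure other vesicles, but the treated, uninfected coverslips would reveal that. The ester also releases by-products that the vehicle lacks, and chelation may slow membrane repair. Both would complicate a claim about mechanism, yet the question is whether this pretreatment as a whole changes the damage present at two hours. The supplied material should answer that, although three experiments could miss a modest effect.

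The standard approach can therefore go ahead with nothing added. She should stain all four conditions from each experiment together, using the group's usual permeabilisation, blocking and galectin-8 dilution, followed by green secondary and DAPI, with the isotype on a spare infected coverslip. About two confocal hours will establish fixed, unsaturated, sequential settings, leaving roughly five per experiment and three in reserve. On coded slides, she should choose fields by DAPI and collect stacks covering about 100 to 200 internalised bacteria or clumps per infected condition in each experiment, plus comparable uninfected fields. In Fiji, each red object is scored as positive when adjacent green signal exceeds the local cytoplasm by a threshold fixed before decoding. The report should show the percentage positive as three vehicle and EGTA-AM pairs, with the mean difference and its confidence interval, alongside bacteria per cell and puncta in uninfected cells.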